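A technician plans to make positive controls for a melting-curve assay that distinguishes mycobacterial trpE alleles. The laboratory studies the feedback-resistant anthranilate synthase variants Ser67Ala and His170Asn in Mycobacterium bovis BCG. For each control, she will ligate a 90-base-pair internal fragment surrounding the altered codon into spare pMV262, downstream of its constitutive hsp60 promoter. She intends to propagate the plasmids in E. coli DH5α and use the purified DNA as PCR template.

Question 1. When do these substitutions call for a change of cloning host?

They do so when the complete variant gene is placed under hsp60 in pMV262. Those constructs encode an enzyme that escapes tryptophan inhibition, and they consistently fail to clone in DH5α even though full-length wild-type trpE clones. Correct variant clones are obtained by electroporating the ligations directly into BCG and verifying the colonies.

Question 2. Which feature of the technician's design decides whether that applies?

Each insert is only 90 base pairs long. It could encode at most 30 amino acids of an enzyme that has hundreds, so neither plasmid can make TrpE, whether regulated or not. Although the vector, promoter and altered codons match the troublesome constructs, she is simply cloning short pieces of DNA.

Question 3. How should she make her controls?

She should follow her original plan, which gives colonies overnight and ample template. She ligates the fragments, transforms DH5α, selects on kanamycin and sequences the minipreps as she would for any genotyping standard. She then dilutes the plasmids and runs the assay.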